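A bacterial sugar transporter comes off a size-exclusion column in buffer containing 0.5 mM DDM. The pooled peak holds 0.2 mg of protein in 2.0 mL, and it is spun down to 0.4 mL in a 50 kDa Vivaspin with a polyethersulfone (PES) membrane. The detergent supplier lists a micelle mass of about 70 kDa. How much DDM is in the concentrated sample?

Multiplying by five, because the micelles outweigh the cutoff, gives 2.5 mM free DDM, which is probably about five times too high. Retention depends on the device and starting concentration, so it needs an empirical term.

Start with concentration C₀ in volume nV, and spin down to V. The discarded volume originally held (n − 1)VC₀ of detergent. If a fraction cf of that stays behind, the retentate holds VC₀ + cf(n − 1)VC₀. Dividing by V gives:

C = C₀[1 + cf(n − 1)].

Dilute DDM passes 50 kDa PES almost freely, so cf is near zero. Expect 0.5 mM, or 0.2 µmol. With 50 kDa regenerated cellulose or 30 kDa PES, cf would be roughly 0.6.

Protein-bound DDM stays regardless, so add it. It is usually below two grams per gram of protein, which allows up to 0.8 µmol here and could dominate the total.

These factors have little replication. Spin buffer identically, assay the feed, retentate and filtrate, and calculate cf = (C − C₀)/[(n − 1)C₀]. Assay the real sample too if possible, since protein may increase retention.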